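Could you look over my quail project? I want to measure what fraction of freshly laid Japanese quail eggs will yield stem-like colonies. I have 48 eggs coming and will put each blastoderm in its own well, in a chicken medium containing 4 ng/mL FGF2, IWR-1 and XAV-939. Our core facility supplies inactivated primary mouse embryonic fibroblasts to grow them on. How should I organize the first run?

Make the first run a feeder test. In this medium, chicken blastoderm mostly differentiates on primary mouse fibroblasts, with roughly one embryo in ten giving colonies, whereas most succeed on the STO mouse line. A low score on your core's cells might therefore say little about quail.

Treat STO with 10 µg/mL mitomycin C for two hours, wash, and plate on gelatin a day ahead. Assign half the embryos to each feeder, keeping your medium unchanged, and divide colony-forming embryos by embryos seeded. Quail may rank the feeders differently, so let those fractions decide.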